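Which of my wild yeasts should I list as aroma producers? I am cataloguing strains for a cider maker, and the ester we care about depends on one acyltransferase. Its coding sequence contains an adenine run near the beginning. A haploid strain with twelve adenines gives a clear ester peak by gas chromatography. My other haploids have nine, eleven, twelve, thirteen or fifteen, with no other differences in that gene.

For now, list only the twelves as predicted producers. The elevens and thirteens are frameshifted early and can go down as predicted nonproducers.

The nines and fifteens need a third label, "in frame, untested". It is tempting to pass them because they translate to the normal stop codon, but the run is itself part of the protein. Nine removes an amino acid and fifteen inserts one, and a change of one residue can be enough to stop an enzyme. The direct evidence for this in repeat tracts concerns an insertion in one bacterial transferase, so it cannot tell you which way your yeasts will go.

Ferment several independent strains of each untested length, including a twelve and an eleven as controls, and resequence the run from those fermentations. Make sure the precursors are available before believing a missing peak. Accept a length if the ester consistently appears, and reject it if the ester is consistently undetectable. Judge nine and fifteen separately. If strains sharing an allele disagree, look at the other genes in the pathway.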